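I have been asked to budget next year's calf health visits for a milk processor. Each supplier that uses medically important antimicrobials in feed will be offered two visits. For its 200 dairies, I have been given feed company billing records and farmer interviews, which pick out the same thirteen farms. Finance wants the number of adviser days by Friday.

Twenty-six visits is only my floor. Farms buying premix from their vet are absent from feed bills and may not mention it when interviewed, so the matching lists could leave half the eligible farms unfunded.

I will ask all the suppliers' clinics for prescriptions and sales, sort prescriptions into mill-filled, clinic-filled and unfilled, and budget for every farm with a relevant purchase or reported use. The shortfall is too poorly established for me just to double the figure. Friday's estimate will be marked as a minimum, pending those records.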